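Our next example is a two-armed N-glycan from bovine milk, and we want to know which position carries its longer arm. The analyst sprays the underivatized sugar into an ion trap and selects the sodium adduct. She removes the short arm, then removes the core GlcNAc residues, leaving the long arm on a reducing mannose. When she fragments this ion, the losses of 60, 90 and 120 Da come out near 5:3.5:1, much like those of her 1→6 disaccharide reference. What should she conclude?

Before accepting the reference, ask yourselves which bond broke last. When the final step takes the 3-arm off a 3,6-branched mannose, a pure 1→6 linkage gives roughly 4:6:1, and a simple disaccharide becomes a misleading comparison. But her final step removed the core. On that route, a 1→6 linkage shows its ordinary pattern, with the 60 Da loss in front, so her reference applies as it stands. She should read the match in the usual way and place the longer arm at position 6.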